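Tests that rely on one fallible step can be unanimous and wrong. When a machine signals growth in a blood culture, staff may stain a drop, see nothing, and try another stain. Yeasts can escape both, possibly because their scattered clumps are absent from the drops examined. Changing the dye leaves the sampling untouched.

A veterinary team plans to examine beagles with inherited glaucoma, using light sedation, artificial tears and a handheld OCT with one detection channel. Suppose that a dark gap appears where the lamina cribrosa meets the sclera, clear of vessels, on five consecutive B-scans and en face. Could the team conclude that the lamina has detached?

| Blood culture | Beagle eye |
|---|---|
| Two stains agree. | Two kinds of view agree. |
| Both sample only a drop. | Both sample only one polarization. |
| Yeasts seem absent. | Connecting tissue seems absent. |

In people, birefringent scleral collagen can produce exactly this appearance at an intact insertion. Dogs also have collagenous sclera, so a false diagnosis is plausible, although its frequency cannot be inferred from human eyes.

On these images, the team should report only a suspected defect, with birefringence artifact not excluded. To go further, they need polarization-independent imaging from two orthogonal channels with balanced reference powers. They should recover the gap in |E1 + E2|² and compare the matching slice in |E1|² + |E2|². Filling in would identify an artifact, whereas persistence without shadowing would support detachment.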